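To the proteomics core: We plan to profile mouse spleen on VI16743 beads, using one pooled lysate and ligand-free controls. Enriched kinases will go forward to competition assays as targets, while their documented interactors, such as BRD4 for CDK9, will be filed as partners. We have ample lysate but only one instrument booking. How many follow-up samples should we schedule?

Variation between animals won't inflate the number, since everything comes from one pool.

Your count does depend on using published interactions to decide how a protein was captured. A protein with a known partner can also bind the bait independently, so such sorting tends to lose targets. Here CDK9 would explain away BRD4, and you would book too few samples to discover the mistake.

Chemically varied kinase-inhibitor beads, VI16743 among them, enrich BRD2, BRD3 and BRD4 together, probably through their bromodomains. I suspect mouse spleen will do likewise, so check for all three. If they are enriched, carry them forward as putative direct binders, even with CDK9 present and no obvious acetyl-lysine mimic in the ligand.

Schedule separate dose series of free ligand, a BET bromodomain inhibitor and a selective CDK9 inhibitor. Five doses plus vehicle, in duplicate, makes 36 samples. Direct binders should leave with the BET inhibitor and remain when CDK9 is displaced.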